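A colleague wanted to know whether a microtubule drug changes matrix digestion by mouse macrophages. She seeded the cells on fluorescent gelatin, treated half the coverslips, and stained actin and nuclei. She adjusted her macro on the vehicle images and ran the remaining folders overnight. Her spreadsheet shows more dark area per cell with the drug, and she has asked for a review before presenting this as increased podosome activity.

The conclusion is premature, because nobody has looked at the treated coating. Disturbing microtubules can increase contractility, and gelatin that holds under vehicle cells may be dragged aside by treated ones. Her macro would score the bare glass as digestion.

She should open the unprocessed gelatin and actin images from both groups under coded names. Dark patches without bright rims suggest digestion. Crisp gaps against bright, crumpled gelatin suggest tearing, particularly next to prominent actin bundles.

Any tears and folds must be traced and left out of both the background estimate and the mask. She can then apply a single threshold and divide dark area by nuclei, using the same remaining regions for each.

Her presentation should include torn area, the share of cells dropped, and the comparison with and without exclusion across replicates, since the dropped cells may be the most affected. If the gaps cannot be classified, that group is unquantifiable.

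Appearance is only a reasoned guide. Repeating the assay with GM6001 should suppress digestion while mechanical gaps remain.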